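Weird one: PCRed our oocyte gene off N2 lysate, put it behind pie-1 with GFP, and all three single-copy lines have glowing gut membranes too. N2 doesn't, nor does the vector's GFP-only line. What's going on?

My best bet is that your insert brought its own gut enhancer. Amplifying from lysate gives you the introns too, and even an oocyte gene's introns may carry sites for the GATA factors that drive intestinal transcription. A germline promoter and single-copy insertion won't necessarily override them. Three matching lines and your two clean controls point to the insert and argue against autofluorescence, and the membrane pattern is probably just where your protein goes once gut cells make it.

These are the possibilities, likeliest first:

1. An intron contains an enhancer or alternative promoter. Scan both strands of the introns for GATA sites (WGATAR, especially TGATAA), look for a large early intron, and check WormBase for shorter isoforms and binding by the gut GATA factor ELT-2. Such short motifs are common by chance, so hits are only candidates until you mutate them and lose the signal. The fix is to use cDNA, ideally with synthetic introns to help germline expression. If you included the native 3' UTR, match that to the control too.
2. The vector leaks slightly in the gut at that insertion site. Diffuse GFP could be invisible while a stable fusion concentrated on membranes shows up. Try mex-5 as the promoter, or another landing site.
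3. The protein is made in the germline and ends up in the gut. Maternal protein could persist in embryos and young larvae, but adult signal would need transfer, which is mainly worth considering if your protein is secreted.

The quickest check is to look at larvae and adults. Gut signal that fades after hatching suggests maternal carryover. Then cross transgenic males to unmarked hermaphrodites and examine the cross progeny as young larvae. Glowing guts there, before there is much germline, strongly suggest that the intestine makes it.

Meanwhile, build the cDNA version in the same vector and site, and image it beside age-matched N2 at identical settings. A clean gut implicates the introns, while a glowing one favours leakiness. You can also inject the genomic GFP fusion without a promoter as an array, where gut expression would support an internal element.

These lines can't tell you whether your oocyte gene normally works in the gut too, so check published intestinal expression data or tag the endogenous locus. For germline-specific rescue claims, wait for a clean line and confirm that it still rescues.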